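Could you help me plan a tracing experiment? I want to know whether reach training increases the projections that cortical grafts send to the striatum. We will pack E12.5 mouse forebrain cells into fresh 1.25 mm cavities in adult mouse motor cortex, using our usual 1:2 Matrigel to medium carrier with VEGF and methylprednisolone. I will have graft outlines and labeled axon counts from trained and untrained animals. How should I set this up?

Settle the carrier first, because uneven graft size and poor host contact could obscure a training effect on axon counts. Start with 1 part Matrigel to 4 parts medium. Your 1:2 mix, like 1:3, often leaves gaps and produces more variable grafts. Going down to 1:5 sacrifices size.

Not every lab gets the same outcome, so pilot 1:4 beside 1:2 in several mice each, with the same lot, cell density, volume and handling. Have a blinded colleague assess area, gaps and variability at two weeks.

The reason for the better fill is not established. The walls and packed cells may support a soft gel that lets cells spread. Alternatively, richer mixes may go in unevenly, being more viscous and liable to set early, in which case colder tools and quicker delivery might help them. Your pilot cannot separate these explanations, and the starting ratio is the same under both.

Unless 1:2 performs at least as well, graft everyone at 1:4, randomize to training afterward, and count axons blind.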